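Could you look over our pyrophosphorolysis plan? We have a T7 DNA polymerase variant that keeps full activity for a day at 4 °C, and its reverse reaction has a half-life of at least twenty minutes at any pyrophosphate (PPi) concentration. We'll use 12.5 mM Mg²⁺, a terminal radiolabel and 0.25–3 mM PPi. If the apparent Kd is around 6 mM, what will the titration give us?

Enzyme death during long incubations is the natural fear, but a day's stability is ample.

Your series stops short of saturation, beneath a solubility ceiling. Such ceilings can sometimes be exceeded, provided the measurement ends before solid forms. Wild-type enzyme, with half-lives of 5–6 seconds, can be measured at 12 mM PPi if Mg²⁺ is added last, because precipitation takes about 30 seconds.

Your variant would complete under 2% of its reaction in that time. Nearly the whole time course would follow precipitation, so the ordinary limit of roughly 5 mM applies.

Run the series as planned. Expect a gently bending curve that reaches about a third of kmax. Report its initial slope as the apparent kmax/Kd, and say that the separate constants are poorly determined.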